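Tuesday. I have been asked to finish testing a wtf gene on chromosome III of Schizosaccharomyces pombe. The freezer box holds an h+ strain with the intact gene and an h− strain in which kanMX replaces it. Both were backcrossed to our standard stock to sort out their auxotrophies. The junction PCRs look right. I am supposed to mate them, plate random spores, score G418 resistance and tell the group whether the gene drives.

Those backcrosses are a reason to look beyond the junctions. Each meiosis was a chance for gene conversion to copy part of this gene into a paralog and make an antidote. A suppressor in one parent would weaken drive, and one in both could hide it entirely. The laboratory evidence is thin and gives no frequency, so I need to examine these particular strains.

First I will rank the family by protein similarity to my gene's poison. Close copies lacking the short poison transcript or its start codon near exon 2 go at the top, even if they match imperfectly. Then I will amplify those genes and the target locus from both parents, using unique flanking primers, and Sanger-sequence them end to end. A gel would miss substitutions.

I will align each allele with the reference, its counterpart in the other parent and the driver, watching the last exon, C-terminal residues and repeat counts. One seven-residue repeat can matter. If anything looks converted, I will delete that locus in both parents and compare crosses with and without it. Only that comparison can confirm suppression.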